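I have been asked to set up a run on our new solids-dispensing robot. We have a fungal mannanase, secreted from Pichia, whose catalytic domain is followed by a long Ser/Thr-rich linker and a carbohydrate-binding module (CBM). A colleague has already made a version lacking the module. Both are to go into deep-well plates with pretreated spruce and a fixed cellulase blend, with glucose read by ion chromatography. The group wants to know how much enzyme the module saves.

What is left on that mutant? It still carries the linker, presumably glycosylated. Such a tail can make an enzyme worse on biomass than its bare catalytic domain, so I could overstate the saving severalfold, however precisely the robot pipettes.

I need a third protein from Pichia, without the linker. I will find the domain's final helix in a model and stop a few residues later, since cutting tightly may cost stability. Then I will measure all three melting temperatures and incubate well below the lowest. Good activity on soluble mannan will not clear the tail of suspicion.

Each protein gets replicated molar doses spanning at least a hundredfold, crowded at the low end. At several glucose targets, I will interpolate the dose D needed at a fixed time, with its uncertainty. D(bare)/D(full-length) gives the net benefit of module and linker, while D(tailed)/D(bare) gives the tail's effect. If the latter clearly exceeds one, I will show both, net benefit first.

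Labs disagree about this penalty, so my plates must show whether our mannanase has it.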